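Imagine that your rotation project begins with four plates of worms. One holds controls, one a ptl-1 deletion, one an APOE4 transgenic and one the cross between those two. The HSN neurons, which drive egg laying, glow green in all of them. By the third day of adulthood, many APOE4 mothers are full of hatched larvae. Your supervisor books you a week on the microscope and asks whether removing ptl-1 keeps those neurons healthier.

Your eye will go to the cell body. Unfortunately, the deletion alone makes it look large and faint in worms that bag no more than controls, meaning that their eggs hatch internally no more often.

Follow the axon toward the vulva instead. Normally it drops straight ventrally, or runs forward and makes one ventral turn. Does yours take an extra square corner, slant oddly at 45°, or hook forward? Count it as abnormal. You may want to blame faulty guidance, but nearly all APOE4 axons look normal at L4, as you should verify. The shapes come later, and deleting ptl-1 partly prevents them.

So give everyone FUdR from mid-to-late L4 to prevent internal larvae, image 80–100 per genotype on day 3, and compare abnormal fractions by chi-squared test. Keep a second, blinded score for blebs, beads and missing parts, which show up less dependably. Confirm vanished cells without relying on GFP.

This evidence comes from one laboratory, so test both scores against bagging in fertile siblings. And remember that a crooked axon does not prove a dead neuron.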